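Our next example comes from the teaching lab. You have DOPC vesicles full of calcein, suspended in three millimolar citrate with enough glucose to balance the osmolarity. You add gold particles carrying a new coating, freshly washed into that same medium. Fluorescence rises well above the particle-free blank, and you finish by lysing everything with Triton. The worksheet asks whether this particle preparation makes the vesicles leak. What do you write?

A hurried answer of "it only leaks because of the saline" would blame something nobody added. That concern belongs to assays balanced with sodium chloride, where citrate-stabilised gold and salt can cause leakage together despite a flat blank. There, you would repeat with a non-ionic osmolyte. But glucose is already non-ionic, so carry on normally. Subtract the blank from your reading, divide by the Triton reading minus the blank, and multiply by a hundred. Report that percentage, and write that this preparation makes DOPC vesicles leak in buffered glucose.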